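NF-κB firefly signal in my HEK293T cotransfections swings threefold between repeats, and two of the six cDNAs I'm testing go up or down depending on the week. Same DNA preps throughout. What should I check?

My best bet is variation in cell state and transfection, which shifts both basal NF-κB activity and cDNA expression. I'd check these in order:

1. Standardize the cells. Thaw a low-passage vial, test for mycoplasma (which activates NF-κB in some settings and alters transfection), and seed by count, avoiding overgrown flasks. Keep one serum lot and transfect at 60 to 80% confluence.
2. Check normalization. Include 5 to 10 ng TK-Renilla with 50 to 100 ng reporter per 24-well. If you already do, inspect both raw channels, since a cDNA that changes Renilla can reverse the ratio.
3. Make transfection consistent. Use a reporter master mix, equalize total DNA with empty vector, and fix the complexing and harvest times.
4. Titrate the two cDNAs at 10, 30, 100 and 300 ng. Signaling adaptors can activate at one dose and inhibit at another.
5. Check the readout. Use fresh substrate aliquots at room temperature, and dilute a bright lysate to exclude saturation.

First, replot your existing runs as fold over each plate's empty vector. If the swing disappears, it's ordinary variation in absolute signal. Then run the titration on three days, with and without a submaximal TNFα dose (try 1 ng/mL for six hours). If those two still hover on either side of control despite good expression, they probably have no real effect.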